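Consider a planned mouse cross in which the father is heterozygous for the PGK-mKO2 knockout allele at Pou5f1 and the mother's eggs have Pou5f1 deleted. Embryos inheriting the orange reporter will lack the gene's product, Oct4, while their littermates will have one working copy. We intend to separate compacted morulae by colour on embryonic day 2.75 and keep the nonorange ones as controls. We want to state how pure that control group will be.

Measure the fraction of carriers you can see on day 2.75. Image embryos individually at fixed settings, then daily through the late blastocyst stage, scoring each before PCR genotyping. Divide carriers bright on day 2.75 by all carriers to obtain d.

Half the embryos should be noncarriers, and another (1 − d)/2 will be unseen carriers. Both enter the dark pool, so its knockout fraction is

[(1 − d)/2] / [1/2 + (1 − d)/2] = (1 − d)/(2 − d).

If d were one half, a third of your controls would be knockouts. Simply equating dark with control assumes d = 1. Yet in mouse embryos this paternal reporter is weak until the 8-cell stage, only shortly before your otherwise workable sorting time.

A student asks, "Do we actually know why it starts so faint?"

The explanation is still uncertain. Brightening coincides with strong expression of normal Pou5f1, which suggests control by the locus, but the cassette or fluorophore could account for the timing. The formula holds regardless. Sort on day 2.75 if colour matches genotype, and otherwise sort later or genotype each embryo.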